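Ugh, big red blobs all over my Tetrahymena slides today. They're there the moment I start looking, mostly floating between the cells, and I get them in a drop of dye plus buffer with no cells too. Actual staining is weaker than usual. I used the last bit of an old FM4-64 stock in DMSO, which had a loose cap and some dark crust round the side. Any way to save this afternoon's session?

Those blobs are almost certainly precipitated dye, and you may well be able to save the session. DMSO absorbs water through a loose cap, and the crust suggests that dye has dried out or come out of solution. That leaves less dissolved dye to stain membranes, and your cell-free drop rules out the cells as the source.

If anyone nearby has fresh FM4-64, borrow it. Otherwise, add 10 to 20 µl of fresh, dry DMSO to the old tube and wash it over the crust inside. Warm it to 37 °C for five minutes in the dark, vortex, and bath sonicate briefly if you can. Spin at top speed in a microfuge for five to ten minutes and take only the supernatant. If all you have left is diluted working solution, spin that instead. Avoid filtering, since a small volume can lose much of its dye to the membrane.

Dilute into room temperature buffer while mixing, then check a cell-free drop before using any cells. If the blobs return, try fresh 10 mM Tris at pH 7.5 in a clean tube, in case the buffer is contributing.

The usual target is about 5 µM, but your concentration is now unknown, so try 1:1000, 1:300 and 1:100 on small aliquots of cells for five to ten minutes. Keep DMSO at or below 1%, and use the weakest dilution that gives a clear signal with normal swimming. Washing the cells out of growth medium first should help with background. Today's images will be fine for localization, but don't compare their intensities or uptake rates with other days.

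If staining is still too faint, FM1-43 can substitute provided you aren't also imaging GFP. Failing that, use the slot to sort out mounting and acquisition settings. When the new dye arrives, freeze it at −20 °C in tightly capped, single-use aliquots, dark and with desiccant, and let each warm up before opening.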